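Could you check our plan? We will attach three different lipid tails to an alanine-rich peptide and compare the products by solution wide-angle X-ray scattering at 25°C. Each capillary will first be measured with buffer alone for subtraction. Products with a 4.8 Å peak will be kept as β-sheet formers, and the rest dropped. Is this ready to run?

Most people would worry about solvent background, but your matched blanks address that. My concern is that chemically different variants must all pass one narrow test, which misses any that lack the feature it recognises. Antithrombin, for instance, binds only certain 3-O-sulfated sugar motifs, so cells can lose all binding while keeping most of that modification.

Your peak is similarly choosy. If a tail alters packing, you might discard a good sheet former. For these lipidated products, that is only a suspicion.

Add a check first, because peptide β-sheet fibrils can lack the 4.8 Å reflection. A peak around 5.5–6 Å may represent stacked sheets, even though it is below 8–12 Å. For each negative, take a matched, trifluoroacetate-free D₂O sample for infrared and look for fibrils by cryo-electron microscopy. Keep any with fibrils and a strong, narrow band near 1620 cm⁻¹.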